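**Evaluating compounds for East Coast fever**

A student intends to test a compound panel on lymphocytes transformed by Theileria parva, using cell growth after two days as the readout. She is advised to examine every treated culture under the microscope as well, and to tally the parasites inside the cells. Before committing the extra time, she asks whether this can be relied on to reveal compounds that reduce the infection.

Growth alone misses any compound that lowers parasite load while sparing the host. Such sparing occurs with T. annulata, even at reductions rivalling buparvaquone's. In T. parva, MC2646 lowers load, although normal host growth is unconfirmed.

For detecting reduced load, the answer is yes, because counting does not depend on the lymphocytes faltering. She should compare 10 µM compounds with vehicle and 50 ng/mL buparvaquone after 48 hours, using DAPI and anti-H3K18me1 and 30 fields per condition. She should then advance those leaving fewer parasite nuclei per lymphocyte.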